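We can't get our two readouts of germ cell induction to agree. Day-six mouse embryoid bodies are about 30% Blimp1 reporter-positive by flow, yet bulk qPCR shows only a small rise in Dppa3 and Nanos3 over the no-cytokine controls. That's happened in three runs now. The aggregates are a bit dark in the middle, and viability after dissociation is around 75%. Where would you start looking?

I'd start by checking whether that 30% really represents germ cells. Blimp1 also marks endoderm and some other somatic cells, and dying cells can autofluoresce into the reporter gate. A true 30% should normally give a clear rise in bulk Nanos3, so dilution alone is a weak explanation.

On the next run, add a viability dye, gate singlets and set the threshold using identically treated reporter-negative aggregates. Co-stain for SSEA1 and integrin β3 (CD61), which together identify PGC-like cells. Then sort reporter-positive and negative cells straight into lysis buffer, a few thousand each, keeping an unsorted sample. Measure Prdm1, Prdm14, Tfap2c, Nanos3 and Dppa3, plus Gata4 and Foxa2 for endoderm.

If the positives disappear with stricter gating, the problem was autofluorescence. If they express Prdm1 and endoderm genes but lack the surface pair, you have the wrong fate, so check your starting cells and try fresh BMP4. In the standard EpiLC protocol, that means cells at about 40 to 48 hours and 500 ng/mL BMP4.

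If the sorted cells look like proper PGCs, examine the comparison. Leftover ES-like cells express Dppa3 and can raise your control baseline, so look at raw Ct values alongside ESCs and EpiLCs, using two reference genes and a no-RT control. You can check your existing Cts today. Dissociation may also preferentially recover germ cells, inflating the flow percentage, which you can test by comparing RNA from intact aggregates and the final suspension.

The dark centers and 75% viability suggest some core death or harsh dissociation. Start with about 2,000 cells per aggregate and include day four, when induction is usually clear and the aggregates are healthier.

Should the results remain ambiguous, section a few aggregates and stain for AP2γ with SOX2. Reporter-positive cells carrying both are good evidence of germ cell identity, with no dissociation bias.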